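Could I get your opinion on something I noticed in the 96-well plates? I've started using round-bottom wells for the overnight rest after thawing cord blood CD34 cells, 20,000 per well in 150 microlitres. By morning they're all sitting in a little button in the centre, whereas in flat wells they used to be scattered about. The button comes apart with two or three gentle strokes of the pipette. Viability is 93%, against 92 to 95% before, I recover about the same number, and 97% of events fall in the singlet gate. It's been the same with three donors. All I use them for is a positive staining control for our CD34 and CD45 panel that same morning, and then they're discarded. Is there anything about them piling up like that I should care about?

No, that's just what suspension cells do in a round-bottom well. They settle under gravity and the curved base gathers them in the centre, whereas a flat base leaves them wherever they land.

A button that comes apart in two or three gentle strokes and gives 97% singlets is simply settled cells. Your viability and recovery are unchanged across three donors, and 20,000 cells in 150 microlitres have plenty of medium for one night. For a CD34 and CD45 staining control that morning, carry on as you are, resuspending them just before you stain.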